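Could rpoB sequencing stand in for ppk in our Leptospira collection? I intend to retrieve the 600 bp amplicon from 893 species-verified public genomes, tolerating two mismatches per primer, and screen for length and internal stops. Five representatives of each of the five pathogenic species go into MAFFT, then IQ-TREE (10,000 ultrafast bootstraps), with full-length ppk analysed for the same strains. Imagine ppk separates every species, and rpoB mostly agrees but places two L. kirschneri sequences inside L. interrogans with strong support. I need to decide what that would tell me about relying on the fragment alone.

A substitute marker has to assign isolates to the same species as the established one, and L. kirschneri and L. interrogans, being close relatives, are the demanding test. Here ppk agrees with the verified identities, so the discrepancy lies with the rpoB sequences.

Sparse sampling is one possible explanation, since a small set can leave long branches that attach in the wrong place. To explain this result, though, it would have to move two sequences into a neighbouring species with strong support, across short distances where such artefacts are weak. The same strains also separate correctly with ppk. Adding genomes might rearrange the branches, but would not remove those two fragments' resemblance to L. interrogans. What five representatives cannot provide is a dependable error rate, so two of five should not be read as 40% of the species.

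Mislabelled or contaminated genomes are another possibility. Wrong labels should misplace ppk too, which has not happened. Contamination would have to supply an L. interrogans rpoB in two assemblies while sparing ppk, which is unlikely and readily checked from the contigs. Recombination or retained ancestral variation is more plausible, and either would mislead identification of a real isolate in the same way.

The result would therefore show that this 600 bp fragment cannot be relied on alone to separate L. kirschneri from L. interrogans. Some L. kirschneri isolates would be confidently called L. interrogans. It could still serve as a first screen for the three species it resolves, but anything falling in the interrogans–kirschneri group, including apparently clear L. interrogans, should be confirmed with ppk. Comparing all the fragments retrieved from the 893 genomes would show how common the problem is and whether the other species remain distinct.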